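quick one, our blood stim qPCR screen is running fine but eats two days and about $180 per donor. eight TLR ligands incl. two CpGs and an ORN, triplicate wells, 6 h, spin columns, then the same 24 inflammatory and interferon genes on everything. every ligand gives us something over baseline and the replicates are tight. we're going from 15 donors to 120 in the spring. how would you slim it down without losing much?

I'd go to single wells, about five ligands and 12 genes, which cuts extractions from roughly 27 to seven per donor.

- Keep duplicate unstimulated wells, since every fold change depends on them.
- Drop ligands that rank donors alike, scrutinizing the CpGs and ORN first. In citrated blood at 6 h, CpG-C and ORNs can give mainly inflammatory genes with little interferon, possibly independently of their TLR. This varies between labs, so score the two gene sets separately in your existing data and look for a difference from control oligos. Small-molecule agonists such as R848 can cover TLR7, TLR8 and interferon.
- Keep about five inflammatory and five interferon genes, plus two references.
- Freeze stabilized lysates, then batch them through 96-well magnetic bead extraction and 384-well qPCR.

Check that the reduced design preserves rankings in your 15 existing donors, and run five through both extraction methods. Bank lysates from dropped ligands as cheap insurance.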